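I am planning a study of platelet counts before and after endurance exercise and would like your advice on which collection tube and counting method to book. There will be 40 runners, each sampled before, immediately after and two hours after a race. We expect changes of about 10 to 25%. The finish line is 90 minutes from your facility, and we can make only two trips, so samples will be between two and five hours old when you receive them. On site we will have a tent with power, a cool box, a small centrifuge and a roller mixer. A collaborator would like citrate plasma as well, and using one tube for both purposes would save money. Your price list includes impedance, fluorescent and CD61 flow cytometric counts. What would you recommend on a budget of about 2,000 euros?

Book K2EDTA tubes with impedance counts, and take a separate citrate tube for your collaborator. EDTA counts are stable over your two to five hours. Citrate counts often fall over that period as platelets clump, potentially by as much as the effect you expect, so sharing a tube is a false economy. Keeping citrate on your roller mixer would probably make the clumping worse.

Impedance precision is typically about 2 to 4% at normal counts, which is ample for a 10% change in 40 paired runners. Your budget allows about 16 euros for each of the 120 samples, including consumables and transport. Fluorescent counting is worthwhile for flagged samples, where red cell fragments may interfere, or throughout if you want the immature platelet fraction and the quote fits. CD61 adds little at normal counts.

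On the day, I would do the following:

- Seat runners for the same short period before each draw, and sample within a fixed window after finishing, such as five minutes, because the rise fades quickly.
- Draw citrate first, then 2 to 4 mL of EDTA blood. Fill both fully and invert gently, about four times for citrate and eight for EDTA.
- Keep EDTA tubes at 18 to 25 °C in the cool box, away from ice packs. They do not need continuous rolling, as we will remix them.
- Stand citrate tubes upright and spin within an hour at about 2,000 g for 15 minutes, transfer the plasma and spin it again. Freeze aliquots on dry ice, having agreed this with your collaborator.
- Record draw times, and send the baseline samples on the first trip.

Request a full blood count, with films on clump flags. Hemoglobin and hematocrit let you estimate plasma volume change by the Dill and Costill method. Report both raw and corrected counts, since hemoconcentration could explain much of a 10% rise. Treat MPV cautiously, because platelets swell in EDTA.

Beforehand, let us count samples from five volunteers after a hard run, at two and five hours, to confirm stability.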